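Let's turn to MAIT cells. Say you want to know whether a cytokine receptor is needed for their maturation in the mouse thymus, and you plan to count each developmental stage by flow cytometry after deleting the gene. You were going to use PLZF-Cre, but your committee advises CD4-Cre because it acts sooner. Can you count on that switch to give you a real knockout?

No, the switch alone doesn't guarantee it. What CD4-Cre gives you is a head start, since it is active by the double-positive stage, before these cells express PLZF. That makes it a sensible first thing to try, but you still have to show that your receptor disappears in time.

Your committee's concern comes from iNKT cells. There, PLZF-Cre cuts out Il2rb late, misses some cells and leaves some receptor on the rest. The thymic populations are normal, whereas germline knockouts have very few. If you only counted cells, you would dismiss a protein you had never fully removed.

So take a few CD4-Cre conditional mice and Cre-negative littermates, and stain the receptor at every MAIT stage. Subtract your background control from both intensities, then divide the conditional value by the littermate value for that stage. Look at the histograms for a positive subpopulation, too.

If nearly every cell is negative before the step you're studying, go ahead and read the cross as a knockout. If protein persists and counts are normal, try mixed knockout and wild-type marrow chimeras next.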